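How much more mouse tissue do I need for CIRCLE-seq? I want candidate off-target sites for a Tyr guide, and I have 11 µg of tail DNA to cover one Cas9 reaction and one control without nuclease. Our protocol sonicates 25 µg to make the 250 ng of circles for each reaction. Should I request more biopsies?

Best answer: Try fragmenting with enzymes first, because your 11 µg may be enough. Scaling from 25 µg treats 1% recovery as fixed, but recovery can depend heavily on how the DNA is broken. Enzymatic fragmentation can return several percent as circles.

Put the DNA in EDTA-free buffer, since EDTA inhibits the enzymes. Using KAPA HyperPlus or similar, run a short time course on spare DNA extracted the same way, and pick the time giving 300 bp fragments. Digest 3.5–4 µg, then continue with your usual end preparation, stem-loop ligation, exonuclease selection, circularization and removal of linear DNA.

Divide circle mass by input mass to get recovery. Your two reactions need 500 ng divided by that fraction, so anything above about 4.6% lets 11 µg suffice, counting the circles already made. Request biopsies only if you fall short.

The evidence for this gain is thin, so trust your own measurement. After sequencing, look for Tyr near the top, and confirm other sites by amplicon sequencing against wild-type mice.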